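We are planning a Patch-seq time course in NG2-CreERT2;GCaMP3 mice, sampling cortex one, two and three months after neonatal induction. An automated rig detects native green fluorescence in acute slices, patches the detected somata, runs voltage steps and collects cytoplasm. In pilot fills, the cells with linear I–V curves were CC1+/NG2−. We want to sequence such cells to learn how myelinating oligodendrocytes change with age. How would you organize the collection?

Your rig finds its targets by native GCaMP3 brightness, which falls as oligodendrocytes mature. A detection threshold will tend to skip myelinating cells just as a human observer does. At all three ages, you would probably be sequencing differentiating cells, since those already have linear curves and CC1+/NG2− staining.

Before making libraries, let the rig select a separate set at each age for biocytin filling. Stain for myelin basic protein (MBP) with 1% Triton and a four-night primary incubation, confirm that myelin stains at the depth of each fill, and trace processes in 0.3 µm confocal steps. Score a cell as myelinating only if it connects to MBP+ sheaths.

The loss of brightness is poorly quantified, so also amplify fixed sections with anti-GFP to see which stages your detector misses.

If myelinating cells are being skipped, switch to a reporter confirmed to remain bright in them. If you keep the present design, describe it as a time course of fluorescence-selected, differentiating (putatively premyelinating) oligodendrocytes.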